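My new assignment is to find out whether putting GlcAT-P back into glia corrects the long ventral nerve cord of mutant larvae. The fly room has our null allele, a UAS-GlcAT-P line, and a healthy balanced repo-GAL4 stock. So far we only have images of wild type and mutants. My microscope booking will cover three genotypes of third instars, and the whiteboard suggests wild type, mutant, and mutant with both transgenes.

The middle genotype needs changing. The repo-GAL4 insertion is homozygous lethal and disrupts a regulator of glial differentiation, so a healthy stock tells me little about its behavior in a mutant. Without GlcAT-P, a single copy may add almost half again to cord length. Expression could remove all that extra length and still appear useless beside a plain mutant.

I'll dissect wild type (W), homozygous mutants with one driver copy (D), and homozygous mutants with that same driver chromosome plus one UAS copy (R). Any reporter must match between D and R, and I'll exclude Tubby larvae because short bodies reduce elongation. Rescue is the difference in means, D − R, with its confidence interval, and the fraction rescued is (D − R)/(D − W). Partial rescue might only mean that I have undone the driver's contribution.

The evidence for the enhancement is thin, so in a later session I'll compare D with plain mutants and add UAS-only mutants to check for leak. Any rescue will also need confirming with an independent driver whose expression pattern I have checked.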